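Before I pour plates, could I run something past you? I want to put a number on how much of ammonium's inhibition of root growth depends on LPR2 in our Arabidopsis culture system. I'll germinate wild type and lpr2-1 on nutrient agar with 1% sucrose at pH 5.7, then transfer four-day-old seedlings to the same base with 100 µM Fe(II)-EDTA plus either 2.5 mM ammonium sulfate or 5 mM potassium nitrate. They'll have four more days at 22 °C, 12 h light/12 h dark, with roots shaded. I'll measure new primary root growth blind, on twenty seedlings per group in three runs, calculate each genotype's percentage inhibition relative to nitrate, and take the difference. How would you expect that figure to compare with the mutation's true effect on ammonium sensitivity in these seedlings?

Let's put supply beside demand. A 25 ml plate holds 125 µmol nitrogen in either treatment, since each ammonium sulfate supplies two ammoniums, along with 2.5 µmol iron and 250 mg sucrose. Twenty seedlings might gain a few milligrams of dry matter, needing roughly 10 µmol nitrogen and only nanomoles of iron, so nothing runs out. At roughly 5–10 mm a day, the fastest roots add 2–4 cm, which fits on the plate.

Now we might worry about that sucrose, about 29 mM. Carbon supply affects both ammonium assimilation and root growth, so the genotype gap could differ on sugar-free medium. But all four groups receive it, and we're asking about LPR2 in this culture system, which includes sucrose. Even a large interaction with sugar would be part of the effect we want to measure. It would only limit extrapolation to other media or soil.

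We can also expect ammonium uptake to release roughly one proton per ion, enough to acidify weakly buffered agar and alter iron availability around the roots. That is part of how ammonium inhibits growth here, so it needs separating only if we want to claim a pH-independent mechanism.

We should therefore expect your figure to match the mutation's true effect in these seedlings, within sampling error and with no substantial bias either way. Measuring new growth excludes length differences before transfer, and using each genotype's nitrate control allows for its baseline growth rate. Most likely lpr2-1 will be less inhibited. If, for illustration, wild type loses 60% and the mutant 20%, we report a 40 percentage point reduction in inhibition relative to nitrate. Go ahead and pour the plates.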